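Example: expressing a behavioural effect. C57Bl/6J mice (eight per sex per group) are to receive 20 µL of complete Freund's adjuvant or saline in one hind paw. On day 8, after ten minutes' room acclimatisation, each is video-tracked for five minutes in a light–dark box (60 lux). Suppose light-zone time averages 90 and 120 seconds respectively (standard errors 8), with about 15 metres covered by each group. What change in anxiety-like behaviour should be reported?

The obvious reading is that adjuvant increased anxiety-like behaviour, because treated mice spent less time in the light. They averaged 90 of the 300 seconds, or 30% of the test, against 40% for controls. That is a difference of 30 seconds, or a 25% reduction relative to saline. The standard error of the difference is √(8² + 8²), about 11 seconds. With sixteen mice per group and the sexes pooled, this gives a 95% confidence interval of roughly 7 to 53 seconds and a p value near 0.01.

What could undo this reading is the sore paw. A mouse that finds walking painful might settle in the dark compartment and stay there, lowering its light-zone time without being any more anxious. For that to explain the result, however, treated mice should have moved appreciably less. Both groups covered about 15 metres, so the treated animals were travelling just as far while spending their time differently. The short acclimatisation and the lighting were common to both groups and give no reason to discount the comparison.

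The obvious reading therefore holds. Report that, on day 8, adjuvant-treated mice showed increased anxiety-like behaviour, spending 25% less time in the light zone than saline controls (90 ± 8 versus 120 ± 8 seconds, mean ± SEM), with similar distance travelled. The percentage describes light-zone time, which is the quantity that was measured.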